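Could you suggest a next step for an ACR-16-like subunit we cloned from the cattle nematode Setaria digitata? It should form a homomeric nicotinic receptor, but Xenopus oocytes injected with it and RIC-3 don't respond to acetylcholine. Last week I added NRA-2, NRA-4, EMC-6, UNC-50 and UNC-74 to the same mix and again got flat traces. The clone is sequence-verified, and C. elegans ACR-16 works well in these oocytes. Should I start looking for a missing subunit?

Retest those helpers separately first. Proteins that each rescue a receptor can abolish its current when pooled, possibly by disturbing assembly or competing for translation, so your flat traces exclude none of them.

Make four mixes: receptor plus RIC-3, and that baseline with just NRA-2, just NRA-4 or just EMC-6. Separate the NRA proteins even though they are considered partners. Inject 12.5 ng of each cRNA in 50 nL, and keep your positive control. Test 12 to 15 oocytes per group with 100 µM acetylcholine, comparing groups on the same day and continuing through at least day three. Success may mean only tens of nanoamperes.

NRA-2 is the best bet, but the evidence is narrow, so confirm your winner in a second batch. Then add other helpers individually, keeping a combination only if it beats the best single addition. If no single addition works, try pairs, matching total RNA with an unrelated cRNA. A hunt for another subunit can wait until then.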